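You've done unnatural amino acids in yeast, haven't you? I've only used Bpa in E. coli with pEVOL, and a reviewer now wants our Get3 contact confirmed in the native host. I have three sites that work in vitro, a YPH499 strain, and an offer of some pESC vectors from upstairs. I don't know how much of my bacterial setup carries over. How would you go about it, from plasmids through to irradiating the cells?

I haven't done bench work myself, but the yeast method is well established. Your Bpa, lamp and chosen sites carry over. pEVOL does not, because its archaeal pair isn't orthogonal in yeast. Request a yeast plasmid carrying the E. coli TyrRS-derived Bpa synthetase and its amber tRNA, such as those from the Schultz or Hahn labs. These commonly use TRP1, which suits YPH499.

Ask upstairs for pESC-URA or pESC-HIS. pESC-LEU carries a leucine tRNA gene, starting 463 nucleotides upstream of the LEU2 start codon, that can greatly reduce Bpa incorporation, though the mechanism is unclear. If you must use it, inactivate that gene before making mutants by cutting with HpaI and SfoI (check that neither cuts elsewhere) and religating the blunt backbone. Sequence the junction and confirm growth without leucine.

Put Get3 in the vector with a C-terminal FLAG tag, so only full-length protein is detected, and end the gene with TAA. Make all three amber mutants plus wild type, and give the partner another tag. Galactose-driven pESC is a good first test because suppression lowers yield, but if the reviewer cares about physiological levels, repeat the best site under the GET3 promoter. Ideally delete GET3, since the endogenous protein competes for partners, and check that your tagged construct complements.

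Cotransform and maintain double selection, adding extra adenine because YPH499 is ade2. Preculture at 30 °C in dropout medium with 2% raffinose, then at an OD600 of about 0.5 add 2% galactose and 1 mM Bpa for six hours to overnight. Make the Bpa fresh at 100 mM in 1 M NaOH, add it while swirling, and neutralise with equal HCl. First blot cultures grown with and without Bpa, and continue with sites giving clearly Bpa-dependent protein.

For crosslinking, resuspend about 50 OD units in 5 mL of cold PBS in a 10 cm dish. Irradiate uncovered on ice at 365 nm, a few centimetres from the lamp, trying 15, 30 and 60 minutes with occasional swirling. Lyse by TCA precipitation and bead beating, dissolve in SDS, dilute into Triton buffer and immunoprecipitate Get3. Blot for both tags, with no-UV and wild-type controls. Get3 can crosslink to itself as a dimer, so the convincing result is a UV-dependent band containing the partner.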